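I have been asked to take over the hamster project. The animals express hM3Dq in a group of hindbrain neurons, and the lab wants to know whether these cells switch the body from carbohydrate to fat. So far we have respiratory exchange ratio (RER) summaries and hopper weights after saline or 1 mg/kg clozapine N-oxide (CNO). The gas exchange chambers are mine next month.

Before I interpret RER, I need to know whether these animals stay warm. Driving hindbrain neurons that hard can produce a torpor-like state, and a torpid animal eats little and runs on fat anyway. Receptor-negative hamsters would not expose this, because the suppression would come from the targeted cells.

I will therefore use the month for a dose series. After three days of acclimation and three of baseline, I will compare vehicle with 0.03, 0.1, 0.3 and 1 mg/kg. I will take body temperature before injection and at 2 and 24 hours, and plot energy expenditure hourly, since a brief dip vanishes in a daily mean.

The fuel claim must rest on the lowest dose that moves RER while sparing both temperature and expenditure. I will repeat that dose in the daytime with food removed an hour earlier, because eating less also lowers RER.

The 0.03 mg/kg starting point comes from a single mouse circuit, so hamsters may differ. If no dose separates fuel use from cooling, I will report the effects together.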